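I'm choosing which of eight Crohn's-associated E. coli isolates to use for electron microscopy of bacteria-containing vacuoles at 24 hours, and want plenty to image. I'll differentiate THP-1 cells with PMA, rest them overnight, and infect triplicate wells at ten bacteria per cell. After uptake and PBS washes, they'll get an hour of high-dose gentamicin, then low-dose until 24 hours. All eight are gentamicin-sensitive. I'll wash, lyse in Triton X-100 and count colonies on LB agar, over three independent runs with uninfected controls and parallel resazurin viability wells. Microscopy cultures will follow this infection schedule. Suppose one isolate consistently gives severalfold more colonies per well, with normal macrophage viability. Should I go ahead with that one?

What we need under the microscope is an abundance of intracellular bacteria at 24 hours, so let's ask how well colonies per well predict that. A high count could reflect greater uptake, better survival or faster replication. Without an early count we cannot separate these, but any of them gives us more bacteria to image. That ambiguity would matter only if we claimed a mechanism.

Could the colonies come from outside the cells? All eight isolates are gentamicin-sensitive, the drug remains present throughout, and we wash before lysis, so extracellular growth is unlikely to explain a consistent severalfold lead. Some gentamicin may enter macrophages overnight, but the low dose limits this, and the microscopy cultures will have the same exposure. Differences in Triton tolerance are also an unlikely explanation, since E. coli generally withstands brief treatment well.

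Macrophage death could distort the ranking, because a damaging isolate would lose its shelter and be killed by gentamicin. However, that would make it a poor imaging candidate anyway. Resazurin is an indirect measure of cell health, but a normal signal alongside high bacterial recovery argues against serious cell loss with our winner.

Finally, colony counts do not tell us how the bacteria are distributed. They might be concentrated in a minority of cells, and a thin section samples little of each cell. Still, nothing here suggests that the winner is unusually patchy, and Crohn's-associated E. coli typically occupy vacuoles in macrophages. The microscopy itself will show what those compartments look like.

We should go ahead with that isolate as planned. The screen measures viable bacterial load in the same cells, on the same schedule and at the same time point as the imaging. Some risk of sparse sections remains, but we can be fairly confident that it is the best choice of the eight.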